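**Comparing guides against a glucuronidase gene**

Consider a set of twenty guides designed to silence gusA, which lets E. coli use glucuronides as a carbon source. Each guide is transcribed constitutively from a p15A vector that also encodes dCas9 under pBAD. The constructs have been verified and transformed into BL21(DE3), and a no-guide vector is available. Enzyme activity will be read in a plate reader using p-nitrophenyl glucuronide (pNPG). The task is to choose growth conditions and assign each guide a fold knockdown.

The inducer for pBAD is a sugar, and the target is a carbon-utilization gene. The customary 0.2% arabinose keeps GusA low even with glucuronide present, probably by catabolite repression. A matched control shares this loss of range and cannot repair it. Therefore, omit arabinose by default. Leaky dCas9 expression can give around 100-fold knockdown, even when the protein is faint on a blot.

Pilot several likely strong guides alongside the no-guide vector. Dilute overnight cultures 1:50 into selective LB with 1 mM pNPG, keeping an extra control without pNPG, and grow for three hours at 37°C. Wash, record OD600, and permeabilize with SDS and chloroform. Combine 20 µL of cells with 80 µL of 1.25 mM pNPG in 20 mM HEPES, 150 mM NaCl, pH 7.5, and read at 405 nm every minute at 37°C. Units equal 1000 × linear slope per minute / (0.02 mL × OD600). Fold knockdown is induced control units divided by guide units.

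Screen all twenty if pNPG lifts the control about a hundredfold and good guides largely reverse this. Only if every guide is weak should you titrate arabinose from very low doses, checking control activity at each, since no harmless dose is established.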